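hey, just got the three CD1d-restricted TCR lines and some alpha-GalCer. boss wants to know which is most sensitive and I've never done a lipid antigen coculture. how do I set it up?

Titrate alpha-GalCer on CD1d-positive presenting cells and compare CD69 EC50s. Assuming these are Jurkat lines:

1. Dissolve the lipid as the supplier directs, typically in DMSO with heating. It aggregates, so warm and sonicate before diluting, and store it in glass.
2. Pulse C1R-CD1d or another CD1d transfectant overnight with eight fivefold dilutions from 1 µg/mL, keeping DMSO constant.
3. Wash, then plate 50,000 with 50,000 T cells in round-bottom wells, in triplicate. Include vehicle, CD1d-negative presenters and an anti-CD3 control, which should activate all three lines equally.
4. Stop all wells at about 4 hours, since overnight CD69 plateaus and weaker receptors can catch up. The best time varies, so pilot 2, 4, 6 and 20 hours and pick one where the strongest line is still rising.
5. Stain for CD69, CD3 and viability, plus CD19 to exclude C1R.

The lowest EC50 across three runs wins, provided surface TCR levels are similar. If they tie, sample earlier or try the weaker analogue OCH. For mouse hybridomas, measure IL-2 by ELISA after 16 to 20 hours instead.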